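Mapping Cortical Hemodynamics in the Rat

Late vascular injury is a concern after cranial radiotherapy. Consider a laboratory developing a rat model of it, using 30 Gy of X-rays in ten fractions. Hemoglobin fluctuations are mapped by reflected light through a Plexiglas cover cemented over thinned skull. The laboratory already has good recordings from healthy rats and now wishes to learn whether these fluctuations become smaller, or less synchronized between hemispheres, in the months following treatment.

The order of procedures largely determines whether this experiment can be interpreted. Irradiation should come before implantation, with a separate unirradiated cohort supplying the reference values.

Recording each rat before and after treatment is tempting, but it places the cover in the beam. Although bulk acrylic tolerates radiation well, an assembled window of plastic and dental cement can lose optical quality over a clinical course. Blur and stray light then reduce fractional reflectance changes, while a poorer signal-to-noise ratio draws correlations toward zero. Healthy vessels could thus appear injured. Neither baselines nor shams expose the error, since both are viewed through unirradiated covers.

The procedure is as follows.

1. Allocate rats of equal age randomly to X-rays or anesthesia only.
2. Give 3 Gy per weekday for ten sessions, before any window surgery.
3. Install covers in both cohorts once skin and body weight are satisfactory. A wait of 7–14 days is reasonable but untested.
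4. Let the animals heal, and habituate them to the head holder for one week.
5. Record about 28, 56, and 84 days after the final exposure, keeping both rats and covers matched in age.
6. Document raw reflectance and vessel definition at constant settings on every occasion, then compare spectra and interhemispheric correlations between cohorts.

A decline confined to certain frequencies above the noise floor favors a physiological cause, whereas a uniform decline raises suspicion of the optics. Findings from animals already exposed with covers attached may be partly real, but require independent confirmation or repetition in the order above.

This precaution derives from sparse, unquantified experience in mice. It may not apply to glass, smaller doses, or fields that spare the implant. Investigators who require individual baselines should first verify that exposed and unexposed covers perform equally in living rats over the full study period.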